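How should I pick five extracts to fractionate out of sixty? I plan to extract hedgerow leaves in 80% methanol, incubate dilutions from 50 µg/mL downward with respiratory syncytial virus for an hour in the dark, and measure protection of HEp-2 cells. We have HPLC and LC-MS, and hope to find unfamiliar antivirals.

All sixty samples come from the same kind of tissue, so they will share some chemistry. If one shared compound is potent enough, a barely visible peak can decide which mixtures score best, and inspecting the large peaks won't reveal it.

In alcoholic leaf extracts, the known candidate is pheophorbide A, a chlorophyll breakdown product that can act on enveloped viruses at tens of ng/mL. At just 0.1% by mass, your top dose would deliver 50 ng/mL. Ranking by protection could have you isolating it repeatedly while better leads wait in the freezer.

This pigment can explain an extract's entire effect, even with dark incubation. Results differ between labs, so check its contribution in yours. Don't discard everything containing it, since good extracts often do too.

Quantify it in every extract by HPLC at 650 nm against an authentic standard. Run a dilution curve of the pure compound three independent times with your virus, cells and lighting. Multiply each extract dose by its pigment mass fraction, read the predicted protection from the curve, and subtract that from the measured protection. If the prediction approaches 100%, dilute further.

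Keep extracts giving over 80% protection at non-toxic doses, with an excess beyond the uncertainty of both measurement and prediction. Fractionate up to five, taking the largest excesses first.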